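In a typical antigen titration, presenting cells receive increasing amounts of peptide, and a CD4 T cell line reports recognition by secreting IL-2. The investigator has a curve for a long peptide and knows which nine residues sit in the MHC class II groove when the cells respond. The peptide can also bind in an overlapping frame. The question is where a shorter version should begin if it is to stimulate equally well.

Saturable presentation and signaling give, approximately, response = baseline + (maximum − baseline) × dose / (EC50 + dose). Both parameters depend on productive complexes. Cutting upstream residues may reduce rival binding, but it also removes flank that can support those complexes, possibly by stabilizing them. The loss can be severalfold and outweigh the gain, even with the two nearest flanking residues intact. Glycines restore length without side chains, so they compensate only partly.

Therefore, for a core beginning at n, start at n − 4 and keep the sequence native. Evidence across epitopes is thin, so cut further only if repeated titrations preserve both parameters.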